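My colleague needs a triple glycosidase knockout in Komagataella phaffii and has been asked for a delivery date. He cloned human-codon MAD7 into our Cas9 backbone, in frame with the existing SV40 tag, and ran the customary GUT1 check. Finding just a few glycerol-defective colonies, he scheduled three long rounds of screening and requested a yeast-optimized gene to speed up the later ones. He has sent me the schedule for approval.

**Review:** The schedule accepts an inefficiency that may be avoidable. Replacing the SV40 nuclear localization signal with one C-terminal copy of the host's Set7 signal can increase MAD7 disruption about tenfold, while yeast optimization can leave few transformants and no edits. He should compare both signals first, preferably across several coding sequences because their effects are interdependent. For each, he should record yield and score 40–70 random colonies using the same guide. The gain is unconfirmed beyond GUT1, so he should set dates from frequencies measured at the glycosidase genes.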